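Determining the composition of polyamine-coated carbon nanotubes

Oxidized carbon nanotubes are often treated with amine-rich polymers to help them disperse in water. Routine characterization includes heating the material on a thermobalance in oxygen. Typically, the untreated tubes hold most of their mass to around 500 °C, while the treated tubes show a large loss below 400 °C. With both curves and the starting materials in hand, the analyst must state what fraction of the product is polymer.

Equating the gap between the curves with polymer can overstate the coating by a factor of two or three, and understate the tubes accordingly. Once coated, the tubes seem to oxidize in the same temperature range as the polymer. Controls run on either component alone miss this interaction.

Composition should therefore rest on a nitrogen balance, which does not depend on when each component burns. The product is washed free of unbound polymer and other nitrogen sources and thoroughly dried. Nitrogen mass percentages are then determined in replicate for the product (C), the oxidized tubes (T) and the exact polymer derivative applied (P). The polymer percentage is 100 × (C − T)/(P − T), and tubes make up the rest.

The calculation requires that C clearly exceed T and that bound polymer retain its composition. Precision suffers on nitrogen-rich supports.

Early oxidation has been deduced for only a few coatings, without direct observation. It should be suspected whenever the thermal loss greatly exceeds the nitrogen-derived loading plus the blank's contribution. Without another measurement, report only the mass loss.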